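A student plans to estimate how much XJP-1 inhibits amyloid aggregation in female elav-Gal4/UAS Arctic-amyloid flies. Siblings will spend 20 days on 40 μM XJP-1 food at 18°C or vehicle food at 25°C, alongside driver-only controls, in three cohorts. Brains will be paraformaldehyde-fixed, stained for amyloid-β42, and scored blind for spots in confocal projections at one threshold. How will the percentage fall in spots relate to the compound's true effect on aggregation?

Let's start with what makes a spot: enough stained amyloid in one place to cross our threshold. That depends on how much peptide is made as well as how readily it aggregates.

Now let's imagine XJP-1 does nothing. Our treated flies are at 18°C and our controls at 25°C. Gal4/UAS expression is substantially weaker at 18°C, plausibly by twofold or more, and aggregation rises steeply with peptide concentration. The cooler flies are also physiologically younger at day 20. We would therefore expect far fewer spots with an inert compound. Driver-only flies establish background but make no Arctic peptide, so they cannot correct this.

Could XJP-1 itself lower transgene output? It could, but we have no particular reason to expect a large effect, whereas temperature has a well-established one.

So the percentage fall will probably overstate the compound's effect considerably, and could be entirely due to temperature. We cannot recover the true effect from these groups. We should keep drug and vehicle flies at the same temperature throughout, such as 25°C, and check transgene mRNA and soluble and insoluble amyloid before attributing any remaining fall to inhibited aggregation.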